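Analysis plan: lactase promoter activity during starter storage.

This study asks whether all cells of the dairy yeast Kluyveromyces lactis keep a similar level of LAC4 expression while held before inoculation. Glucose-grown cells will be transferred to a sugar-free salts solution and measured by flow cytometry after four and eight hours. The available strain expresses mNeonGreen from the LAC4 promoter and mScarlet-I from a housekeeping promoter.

Ordinarily we would divide green by red, but that ratio can split without any promoter difference. In Saccharomyces, removing glucose strongly acidifies some cells, dimming mNeonGreen while sparing mScarlet-I despite their similar quoted pKa values. We will therefore express mScarlet-I from LAC4 in a fresh strain, verify lactose induction, and divide red height by forward-scatter height in unbudded singlets. Because the effect is unconfirmed in K. lactis, constitutive controls for each color will be stored identically, to see whether green splits and whether red tracks scatter and stays unimodal after division.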